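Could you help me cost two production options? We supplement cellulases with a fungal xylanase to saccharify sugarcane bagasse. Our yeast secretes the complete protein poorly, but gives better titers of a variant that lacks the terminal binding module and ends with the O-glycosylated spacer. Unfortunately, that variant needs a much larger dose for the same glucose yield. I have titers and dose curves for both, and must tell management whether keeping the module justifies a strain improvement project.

Your costing is missing a candidate: the catalytic core without the spacer. An exposed glycosylated linker can handicap an enzyme on biomass, so your curves may exaggerate the price of losing the module, possibly severalfold. That could reverse the decision. Laboratories do not all see this effect, so test it with the following plan.

1. Produce the complete enzyme, the spacer variant and the core in the same yeast. Confirm that the spacer variant stops immediately before the module.

2. Use a structural model to end the core a few residues after its final helix, ahead of the Ser/Thr-rich segment. An overly tight boundary could destabilize a good candidate.

3. Determine each melting temperature and keep the comparison well below the lowest. Restore a few residues if the core does not survive assay conditions.

4. Assay molar activity on purified xylan and on bagasse. Good stability and xylan activity do not clear the spacer of blame.

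5. Hold the cellulases constant and vary each xylanase at least a hundredfold, by moles, with extra points at the low end. Use your process solids loading, where the module may matter less than in dilute slurries. Interpolate the dose D needed for equal glucose at one time point. Do this for several yields, with error estimates, because flat curves make doses uncertain.

6. Calculate D(core)/D(complete), the net value of module and spacer together, and D(spacer variant)/D(core), the effect of leaving the spacer behind. Multiplied, they give your existing comparison. A spacer ratio near one means that comparison stands. If it is clearly greater, present both and lead with the net value. Neither is a pure module effect, because a free-ended spacer may act differently from a tethered one.

Finally, multiply each protein's required dose by its production cost per mole. Judge the strain project against the cheaper of the two shortened forms.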